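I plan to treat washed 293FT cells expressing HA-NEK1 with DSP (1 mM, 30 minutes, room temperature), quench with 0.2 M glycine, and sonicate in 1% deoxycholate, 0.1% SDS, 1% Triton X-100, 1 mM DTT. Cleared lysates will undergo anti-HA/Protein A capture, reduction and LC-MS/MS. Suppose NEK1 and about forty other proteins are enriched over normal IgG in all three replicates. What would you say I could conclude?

DSP reacts with primary amines, so my first thought is whether the antibody can still recognise the tag. But HA, YPYDVPDYA, contains no lysine, so there is little for DSP to modify. Could crosslinked neighbours bury it? Perhaps in some complexes, but that would lose partners rather than create them, and NEK1 itself is enriched in all three replicates. Enough tag was clearly accessible for the capture to work.

So I'd conclude that you have about forty proteins that reproducibly co-purify with HA-NEK1 from crosslinked 293FT cells. Report them as candidate NEK1-associated proteins, which may include direct binders, other members of the same complexes and close neighbours caught by DSP.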